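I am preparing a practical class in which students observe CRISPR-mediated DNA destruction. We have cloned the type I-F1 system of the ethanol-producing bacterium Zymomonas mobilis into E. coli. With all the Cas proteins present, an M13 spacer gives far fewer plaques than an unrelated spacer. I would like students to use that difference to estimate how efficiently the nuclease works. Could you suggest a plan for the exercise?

Comparing those two spacers is customary, but it confounds binding with destruction. Type I-F1 Cascade can stop M13 without any nuclease. That evidence comes from one system, so test yours with Cas2/3 omitted.

If protection persists, have students transform complete-system and Cascade-only cells with a multicopy protospacer-and-PAM plasmid and, separately, a non-target plasmid. They should plate dilutions with inducer and selection for all plasmids, then divide non-target by target colonies per microgram over at least three independent runs. Cascade alone partly blocks transformation, so only interference clearly beyond its score belongs to Cas2/3.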